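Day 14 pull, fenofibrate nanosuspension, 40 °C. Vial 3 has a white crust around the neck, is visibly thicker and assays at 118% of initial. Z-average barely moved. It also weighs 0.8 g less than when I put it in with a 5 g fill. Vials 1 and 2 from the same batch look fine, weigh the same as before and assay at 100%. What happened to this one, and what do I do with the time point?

Vial 3 almost certainly lost water through a poor seal. Losing 0.8 g from a 5 g fill concentrates the contents to 5/4.2, or 119% of initial, which matches your assay. The crust is dried suspension, the thickening follows from the higher solids content, and the steady Z-average suggests little change in the main nanoparticle population.

Report day 14 from vials 1 and 2. DLS can miss a few large crystals, so check those two by microscopy if the report will claim no crystal growth. Keep vial 3 in the record with its weights and a photograph, but exclude it from the trend as a container closure failure. Its weight-corrected assay of about 99% supports that explanation, though it should not be reported as a valid result. If this is a GMP study, raise an out-of-specification investigation before excluding it. Should the protocol require three vials, pull a spare and record its actual age.

Check the vial for a loose cap or crimp, a damaged liner or a chipped rim. Suspension caught on the rim during filling can also spoil the seal.

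Weigh all remaining vials now, after they have cooled to room temperature, to catch other leakers before the next pull. If several are losing weight, set down replacements with a better closure, such as crimped stoppers, and keep the rims dry when filling.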